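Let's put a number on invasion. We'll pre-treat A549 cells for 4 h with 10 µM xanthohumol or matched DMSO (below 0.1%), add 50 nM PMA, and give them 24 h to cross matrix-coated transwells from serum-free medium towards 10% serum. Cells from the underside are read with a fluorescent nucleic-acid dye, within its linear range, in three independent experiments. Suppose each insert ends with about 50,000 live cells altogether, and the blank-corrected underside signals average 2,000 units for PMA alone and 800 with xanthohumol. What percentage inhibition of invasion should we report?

The underside signal depends both on how many cells are available and on what fraction of them cross. Xanthohumol can slow division or kill cells, so a smaller population could masquerade as reduced invasion. To explain a fall from 2,000 to 800 by itself, it would have to leave the treated inserts with only about 40% as many live cells as the controls. You have about 50,000 in both, so that explanation fails. Even an unnoticed 10% shortfall in the treated total would only move the inhibition from 60% to about 56%.

We might also wonder whether the dye gives the same signal per cell in both arms, since a cell-cycle shift changes nucleic-acid content. That would need a 2.5-fold difference per cell to account for the result, more than even the twofold DNA difference between pure G1 and pure G2 populations. With equal final cell numbers after only a day, any such effect is likely to be small. The readings are also blank-corrected and within the linear range, so their ratio is a fair measure of relative cell number beneath the membrane.

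Report 60% inhibition, from 100 × (1 − 800/2,000), for 10 µM xanthohumol relative to PMA plus matched DMSO over 24 h. Calculate it within each of the three experiments to give the mean and spread, and state alongside it that total live-cell numbers were equal, so no viability correction is needed. Describe it as inhibition of invasion by PMA-treated A549 cells, because a figure for the PMA-induced increment alone would require subtracting a no-PMA baseline.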